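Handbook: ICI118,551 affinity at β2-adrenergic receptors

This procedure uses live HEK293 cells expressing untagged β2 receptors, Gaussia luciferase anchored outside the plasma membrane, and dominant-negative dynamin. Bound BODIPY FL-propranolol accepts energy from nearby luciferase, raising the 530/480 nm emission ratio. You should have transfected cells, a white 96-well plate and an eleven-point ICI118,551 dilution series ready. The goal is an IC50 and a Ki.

1. Combine cells, 300 nM tracer and competitor in HEPES-buffered saline. Include tracer-only, tracer-free and saturating-competitor wells, because the whole signal spans only about 0.01–0.03 BRET units.
2. **Incubate for 2 hours on ice.** Signal reflects surface receptor density as well as occupancy, and the dynamin mutant does not stop receptors arriving. At room temperature, low ICI118,551 concentrations raise the signal and spoil the fit. Extra surface receptor is a plausible but untested cause. Ice restores a normal curve.
3. Add 5 µM native coelenterazine without washing. Read promptly to limit warming.
4. Subtract the tracer-free ratio and normalize to tracer alone. Look for reproducible values above 100%. Deleting them or fixing the top plateau only conceals the problem. If they persist on ice, test for optical interference in cells without transfected receptor.
5. Fit a monotonic decline to a one-site model, expecting an IC50 near 10 nM. Cold slows binding, so confirm that longer incubation gives the same value.
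6. Calculate Ki = IC50/(1 + [tracer]/Kd). Measure Kd on ice and report the temperature, since cold can change affinity.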